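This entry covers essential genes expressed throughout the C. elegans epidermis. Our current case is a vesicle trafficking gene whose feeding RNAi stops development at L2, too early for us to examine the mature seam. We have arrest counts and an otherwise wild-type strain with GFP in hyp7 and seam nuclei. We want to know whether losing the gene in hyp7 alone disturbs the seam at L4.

1. Express a hairpin in the existing strain. Although worm RNAi is systemic, a hypodermal hairpin can silence strongly without visibly dimming the seam, so a transport mutant may be unnecessary.
2. Drive it with dpy-7syn1. Native dpy-7 is weakly active in dividing seam cells and could cause knockdown there.
3. Assemble promoter, outron, sense fragment, intron, antisense fragment and p10 3′UTR, using a few hundred exonic base pairs. The transcript folds into double-stranded RNA.
4. Try a GFP hairpin first, with a red co-marker to identify carriers. Expect dim hyp7 and bright seam, but verify this at L4, because support is only qualitative and reports of spread differ between labs.
5. Lock each tissue's exposure on non-carrier siblings, since saturation hides dimming. Grade each worm's signal as absent, reduced or unchanged, since silencing varies.
6. If the seam fades, repeat in sid-1 mutants. Restored fluorescence indicates transport, while persistent loss suggests a leaky promoter.
7. Substitute the trafficking gene and compare carriers with siblings, looking for seam defects without arrest.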